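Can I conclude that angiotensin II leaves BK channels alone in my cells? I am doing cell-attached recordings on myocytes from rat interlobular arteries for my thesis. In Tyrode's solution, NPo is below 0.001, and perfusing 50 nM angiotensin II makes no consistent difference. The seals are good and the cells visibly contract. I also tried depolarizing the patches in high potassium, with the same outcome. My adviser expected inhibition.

Not yet. Angiotensin II mobilizes calcium, which stimulates BK channels and can offset the inhibition you are looking for. Depolarizing the patch leaves that conflict in place.

Go back to Tyrode's with 1.8 mM calcium, set the pipette to 0 mV, and **apply 1 µM ionomycin first**. Expect activity to climb by roughly an order of magnitude. Record several steady minutes, then perfuse angiotensin II together with ionomycin. Report 1 − NPo(together)/NPo(ionomycin plateau). Openings will still be sparse, so keep recording until adjacent segments give similar values.

I would avoid BAPTA or store depletion. The pathway uses phospholipase A2 to supply arachidonic acid for 20-HETE synthesis, and depriving it of calcium could erase the response.

The supporting evidence is modest, so verify by imaging that angiotensin II no longer lifts calcium. Include vehicle runs, and check unitary current for voltage shifts. Pretreatment with 1 µM losartan should largely prevent the drop, measured from its own plateau.

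In your thesis, specify that calcium was artificially elevated, since the effect's normal size remains unknown.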